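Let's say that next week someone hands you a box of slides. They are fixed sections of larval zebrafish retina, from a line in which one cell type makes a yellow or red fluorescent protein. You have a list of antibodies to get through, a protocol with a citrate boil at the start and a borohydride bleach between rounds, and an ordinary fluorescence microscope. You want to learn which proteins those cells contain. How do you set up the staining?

Most people would boil the slides, assume the fluorescent protein is gone, and hand its channel to an antibody. The trouble is that it may still be shining. Boiling in citrate does quench GFP, but in this tissue YFP and DsRed can survive it, and they can survive lithium borohydride as well. You then see beautiful staining in just the cells you hoped for, and possibly none of it comes from your antibody.

Are these proteins sturdier than GFP? Perhaps, or perhaps the cells just make more. Different labs also get different results, so you have to look for yourself.

That is your first step, and the one to remember. Take a picture of an unstained section at the exposure you mean to use. Treat it exactly as you will the others, say with 20 minutes at about 100°C in 10 mM sodium citrate, ph 6, plus your bleach. Take the picture again and compare it with a treated non-transgenic sibling. If you change the line, age, fixation or heating, do it over.

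Second, if anything survives, let it have that channel in every round. You lose an antibody slot and gain a cell marker. Third, cut your no-primary control from the transgenic fish, because only they can show you leftover reporter.

Fourth, begin with weak targets and finish with stubborn labels. Should you ever need anti-GFP to bring back quenched GFP, use it last, as there is some limited evidence that its signal resists removal.

Fifth, between rounds, give the slides half an hour in 1–2 mg/ml lithium borohydride under 300 lux or more of white light. Alexa Fluor 488 and 647 fade. Those in the 555 channel may hold on, in which case use pH 6 citrate at 60°C, for 30 minutes with secondaries or 20 after hybridisation chain reaction. Photograph each channel before restaining, since traces can remain.

So, did your reporter drop to the sibling's background? If it did, use its channel. If it didn't, or you haven't looked, put your antibody somewhere else.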